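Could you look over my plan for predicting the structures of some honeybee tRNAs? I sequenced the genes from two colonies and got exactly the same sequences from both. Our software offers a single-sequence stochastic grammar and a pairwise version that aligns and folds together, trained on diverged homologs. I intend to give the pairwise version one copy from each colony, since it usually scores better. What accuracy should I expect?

Your two colonies supply identical inputs, which can make the pairwise model worse than folding alone. It seems to learn that conservation signals pairing, so perfectly conserved loops attract spurious pairs. Expect to recover the same share of true pairs, with positive predictive value (correct/predicted pairs) perhaps as much as ten points lower. Use the single-sequence grammar, or find partners from other species at about 55–80% identity. The size of the penalty is known for only one model, so check yours by folding known tRNAs alone and against themselves.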